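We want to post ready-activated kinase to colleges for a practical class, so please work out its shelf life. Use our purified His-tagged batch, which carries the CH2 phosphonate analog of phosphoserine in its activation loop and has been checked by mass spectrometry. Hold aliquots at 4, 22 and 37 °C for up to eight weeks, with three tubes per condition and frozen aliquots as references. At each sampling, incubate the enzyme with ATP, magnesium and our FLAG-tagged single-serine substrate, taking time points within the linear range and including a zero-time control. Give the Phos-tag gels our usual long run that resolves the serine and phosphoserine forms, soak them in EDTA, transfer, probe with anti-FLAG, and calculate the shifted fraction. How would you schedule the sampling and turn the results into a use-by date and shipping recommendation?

My first thought is whether the activating group will survive storage, but the phosphonate has a carbon in place of the bridging oxygen, so neither hydrolysis nor a stray phosphatase should remove it. Any decline is more likely to come from unfolding, aggregation or oxidation, all of which an activity assay will register. The analog might mimic phosphoserine imperfectly, but I am comparing the batch with itself, so that would not distort its shelf life.

Could the analog behave oddly on Phos-tag? That does not matter here, because the bands I measure belong to the FLAG-tagged substrate, which receives ordinary phosphate from ATP. Its single serine gives one shifted species, our long run resolves it, and the EDTA soak addresses poor transfer. Zero-time controls reveal any background shift, while frozen references assayed alongside should absorb most variation between days.

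I am less sure about the shape of the decay. Proteins can fail by different routes when warm and cold, so I would not extrapolate refrigerated life from 37 °C. The warm tubes tell me about transit and need early sampling, while the cold tubes can support a date only as far as the eight weeks observed.

I will run the assay as proposed, sampling on day zero, then at days 1, 3, 7, 14, 28 and 56 for 22 and 37 °C, and days 7, 14, 28, 42 and 56 for 4 °C, with three fresh tubes each time. I will express each tube's slope of shifted fraction against reaction time as a percentage of the frozen reference, then fit activity against storage time. The use-by date will be when the lower 95% confidence bound at 4 °C reaches 80%, capped at eight weeks. If three days at 37 °C causes negligible loss, I will recommend ordinary post and refrigeration on arrival. Otherwise, the kinase goes by next-day delivery with cold packs.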